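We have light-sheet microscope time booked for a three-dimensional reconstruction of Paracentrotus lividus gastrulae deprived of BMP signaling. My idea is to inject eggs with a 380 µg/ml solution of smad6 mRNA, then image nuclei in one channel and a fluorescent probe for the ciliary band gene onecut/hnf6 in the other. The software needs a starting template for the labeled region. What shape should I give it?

At that concentration, the label will cover the whole ectoderm. A template based on BMP loss, with the band expanded only dorsally, would miss the ventral spread. In P. lividus, smad6 mRNA above about 220 µg/ml also suppresses Nodal targets, and Nodal is what keeps the band out of the ventral ectoderm. To image BMP loss alone, proceed as follows.

1. Dilute to below about 180 µg/ml, where smad6 mimics BMP knockdown. The lowest effective dose is unsettled, so run a pilot.
2. Stain injected embryos and uninjected siblings by in situ hybridization. Try chordin soon after swimming blastula, msx from mesenchyme blastula onward, and onecut/hnf6 at gastrula.
3. Require normal chordin together with loss of msx. Ventral chordin is a direct Nodal target and decides selectivity, because dorsal msx disappears when either pathway is blocked.
4. If chordin weakens, dilute further or use a morpholino against the BMP receptor Alk3/6. If both markers look normal, check the mRNA or raise the dose, and restain.

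Take the passing condition to the microscope, and use a dorsally expanded template with an unlabeled ventral field.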